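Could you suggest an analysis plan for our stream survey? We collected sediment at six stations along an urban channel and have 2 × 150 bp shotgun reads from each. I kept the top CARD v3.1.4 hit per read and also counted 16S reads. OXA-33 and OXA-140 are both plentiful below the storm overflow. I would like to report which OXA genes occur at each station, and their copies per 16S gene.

Those two rows probably represent OXA-4 alone. Your release stores shortened copies of it under both names, so top hits inflate richness and divide abundance.

1. Start with the references, since this matters most. Align them against the whole OXA-1 family and note their lengths. Merge entries wholly contained in a longer allele, keeping every allele that contains them as a candidate. Do not default to OXA-1.
2. Repeat the search with ties retained, and calculate the ambiguous fraction. A perfect match identifies no allele unless it covers a distinguishing position.
3. Assemble each station and compare predicted genes with full-length references. Read the runner-up hits, because partial entries can score 100% too. Earlier assembly support for OXA-4 is limited, so your own contigs must settle it.
4. Map reads back as nucleotides, checking for even depth and minority alleles.
5. Count each read once. For confirmed OXA-4, calculate (gene reads / 831) / (16S reads / 16S length in bp).

Report the family, the supported allele, and both original labels. Wherever assembly fails, say "most likely OXA-4."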